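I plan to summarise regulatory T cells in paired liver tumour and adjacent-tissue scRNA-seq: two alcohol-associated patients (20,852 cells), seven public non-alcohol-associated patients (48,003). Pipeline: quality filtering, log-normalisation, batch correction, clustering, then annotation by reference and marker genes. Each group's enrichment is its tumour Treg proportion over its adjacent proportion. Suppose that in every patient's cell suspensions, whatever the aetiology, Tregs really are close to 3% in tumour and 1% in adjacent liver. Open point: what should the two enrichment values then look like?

Your groups differ in size and data source as well as aetiology, so it is worth checking what survives taking a ratio. Two patients would ordinarily be vulnerable to one unusual individual, but you have stipulated that everyone is near 3% and 1%. There are then no extreme patients to average out, and what remains is mostly cell-counting noise. Assuming a roughly even split between tissues, you would have about 310 tumour and 100 adjacent Tregs in the alcohol group, and 720 and 240 in the public group. That gives relative errors on the ratios of roughly 11% and 7%, with negligible bias from the unequal group sizes.

Processing is the other concern. Dissociation differences are already behind you, because your percentages describe the suspensions. A platform that recovers Tregs less efficiently by the same factor in both tissues also leaves the ratio unchanged. Tissue-specific losses would not cancel: if filtering removed 20% of the other cells from adjacent liver but 10% from tumour, enrichment would fall to about 2.7. Nor would false labels cancel, since wrongly calling an extra 0.5% of all cells Tregs in both tissues gives 3.5 over 1.5, or about 2.3. To open a large gap between groups, though, these errors would have to be substantial and differ by cohort. With paired tissues and a common pipeline, nothing you describe points to that. Per-sample retention and FOXP3, IL2RA and CTLA4 expression in the uncorrected data would help reveal it.

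Both enrichment values should therefore be close to 3. Rough 95% sampling ranges are 2.4 to 3.8 for the alcohol-associated group and 2.6 to 3.5 for the public group, somewhat wider if adjacent cells are scarce. Values such as 2.7 and 3.2 would be unremarkable, whereas a severalfold gap could not be explained by two patients versus seven under your assumption.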